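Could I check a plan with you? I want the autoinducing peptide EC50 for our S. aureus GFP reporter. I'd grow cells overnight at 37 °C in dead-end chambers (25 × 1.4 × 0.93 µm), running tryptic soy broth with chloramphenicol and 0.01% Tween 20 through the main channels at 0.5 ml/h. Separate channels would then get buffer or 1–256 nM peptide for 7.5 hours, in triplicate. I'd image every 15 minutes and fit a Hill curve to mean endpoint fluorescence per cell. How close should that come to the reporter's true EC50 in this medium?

The first question is whether deep cells see the applied dose. A peptide of about 1 kDa diffuses 25 µm in a few seconds. Even if packed cells slowed this a hundredfold, equilibration would take minutes against a 7.5-hour exposure. Nutrients exchange similarly quickly, and flow continually renews the supply, so restricted delivery is unlikely to shift the curve appreciably.

Adsorption to tubing and device walls could reduce the lowest doses. However, a twofold error would require half the peptide to be lost throughout the run. Tween 20, overnight conditioning with broth and nearly 4 ml of perfusion make that unlikely.

If the reporter makes its own peptide, secretion could add to the dose and lower the apparent EC50. Each chamber holds only a few dozen cells beside a constantly flushed outlet, which limits basal accumulation, although induced cells could add some local feedback. Spontaneous activation would show in the buffer channels, and feedback as brighter cells towards the closed end at intermediate doses. In that case, cells near the opening would give the better estimate.

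The fit should therefore come close to the reporter's EC50 in this medium, roughly within a factor of two, provided the peptide is delivered in the same broth and the doses bracket the midpoint and reach a plateau. It should be reported as the EC50 for GFP induction at 7.5 hours under flow.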